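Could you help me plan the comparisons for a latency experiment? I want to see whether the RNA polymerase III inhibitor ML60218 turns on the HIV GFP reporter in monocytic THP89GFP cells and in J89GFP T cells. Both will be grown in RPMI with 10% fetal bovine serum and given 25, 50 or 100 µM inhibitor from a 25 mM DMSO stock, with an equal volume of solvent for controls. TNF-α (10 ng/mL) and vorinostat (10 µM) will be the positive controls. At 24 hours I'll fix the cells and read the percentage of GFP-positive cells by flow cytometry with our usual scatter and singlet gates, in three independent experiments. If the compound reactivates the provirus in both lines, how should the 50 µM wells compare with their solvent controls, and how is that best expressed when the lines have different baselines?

Your 50 µM wells will contain 0.2% DMSO, so their comparator is 0.2% DMSO in the same line and experiment. Reactivation will move cells into the GFP-positive gate, with TNF-α and vorinostat confirming that each line can respond.

Polymerase III makes tRNAs and 5S rRNA, so could general toxicity distort the result? Those RNAs are abundant and typically last for days, so partial inhibition for 24 hours should leave most of the existing pool intact. You are also measuring a percentage of scatter-gated cells, which excludes debris and most dead cells. Slower growth or cell loss regardless of infection would reduce the number of events without itself raising that percentage. Even doubling it through death alone would require losing about half the negative cells while sparing the positives. This is unlikely to change your comparison.

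Fold change depends heavily on baseline. For illustration, 1% rising to 11% and 5% rising to 15% are elevenfold and threefold changes, although both recruit another tenth of the cells. Subtract the matched control within each experiment, and treat the three experiments as your replicates.

If the compound reactivates both lines, the 50 µM wells should have a higher percentage of GFP-positive cells than their solvent controls in each. Report the **percentage-point increase over matched solvent** for each line, as a mean with its standard deviation, showing the raw percentages alongside and fold change as a secondary measure.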